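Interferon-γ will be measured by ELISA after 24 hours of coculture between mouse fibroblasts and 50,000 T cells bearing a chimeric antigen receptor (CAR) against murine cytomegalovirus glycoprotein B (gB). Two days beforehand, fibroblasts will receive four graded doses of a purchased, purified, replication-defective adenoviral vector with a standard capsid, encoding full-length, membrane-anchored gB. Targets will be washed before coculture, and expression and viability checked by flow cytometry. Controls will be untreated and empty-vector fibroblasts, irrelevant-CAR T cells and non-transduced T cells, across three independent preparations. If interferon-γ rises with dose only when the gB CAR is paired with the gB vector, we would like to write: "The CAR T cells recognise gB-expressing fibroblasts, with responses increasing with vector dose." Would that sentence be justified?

If the CAR recognises gB on the fibroblasts, more vector should mean more antigen and more interferon-γ, in that pairing alone. So how could you get the same pattern without that recognition?

The adenovirus could stress the fibroblasts or provoke cytokines that stimulate T cells, and that would rise with dose. But it should happen with empty vector too. Perhaps gB itself makes the cells generally stimulatory? Then the irrelevant-CAR or non-transduced cells should respond. Tonic signalling by your CAR would show on untreated targets, and if it merely made the cells more sensitive to vector-induced inflammation, the empty-vector pairing should reveal that. You're also checking viability, so dose-dependent damage wouldn't go unnoticed.

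The more interesting possibility is that gB arrives with the inoculum, so the T cells see protein the fibroblasts never made. That could be a real concern with an enveloped vector, which can carry membrane proteins from its producer cells. But adenovirus has no envelope, a standard capsid doesn't display gB, and yours is purified. Add two days of culture and a wash, and carried-over protein is a poor explanation. Could shed gB be doing it? The construct is membrane-anchored, washing removes what has accumulated, and flow cytometry checks expression on the targets themselves. Nor should a replication-defective vector spread from those fibroblasts to the T cells.

That leaves the wording. Higher doses might increase either the number of expressing cells or the amount of gB on each, but you say "vector dose", which covers both. You aren't claiming killing or recognition of cytomegalovirus-infected cells, and antigen-dependent interferon-γ release is good evidence of recognition.

So yes, if that pattern holds across your three preparations, with expression and viability confirmed as planned, the sentence is justified as written.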